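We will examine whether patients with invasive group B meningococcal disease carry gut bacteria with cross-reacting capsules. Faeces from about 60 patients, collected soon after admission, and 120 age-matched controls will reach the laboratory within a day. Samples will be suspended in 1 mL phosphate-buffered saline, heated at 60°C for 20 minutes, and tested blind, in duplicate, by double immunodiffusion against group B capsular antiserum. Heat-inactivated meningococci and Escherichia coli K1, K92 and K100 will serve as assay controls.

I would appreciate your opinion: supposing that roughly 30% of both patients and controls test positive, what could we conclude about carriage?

I start with what the antiserum recognises. Group B capsule is α2,8-linked polysialic acid, chemically identical to that of E. coli K1, a common gut inhabitant, so 30% positivity is plausible.

Could I be seeing the patients' own meningococcal capsule? Meningococci live in the nasopharynx and are poorly suited to the gut, while swallowed antigen would be heavily diluted and immunodiffusion is insensitive. It would need to explain a substantial share of patient positives, with genuine carriage coincidentally lower by the same amount. With controls equally positive, I find that unlikely.

I also wonder about admission antibiotics, which could suppress E. coli in patients alone and hide an excess. Early stool should largely retain polysaccharide already made, and detection needs no living bacteria, so I expect a small effect, though I would check positivity against time since the first dose.

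I would conclude that detectable carriage of cross-reacting gut bacteria, most probably E. coli K1, is common and similar in both groups, with no evidence that it predisposes to or protects against disease. These numbers leave roughly 14 percentage points of uncertainty either way in the difference, so a modest association remains possible. Light carriage may be missed, and naming the organism would require culture and typing.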